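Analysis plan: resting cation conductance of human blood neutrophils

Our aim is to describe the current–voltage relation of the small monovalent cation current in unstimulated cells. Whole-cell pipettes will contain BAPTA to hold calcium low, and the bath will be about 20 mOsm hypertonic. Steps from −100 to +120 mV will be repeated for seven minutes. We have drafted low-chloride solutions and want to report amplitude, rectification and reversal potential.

The key measure is continuous anion channel block. Delivering BAPTA requires dialysis, which by itself recruits LRRC8A channels despite our osmotic margin. In chloride, expect tens of picoamperes at strongly positive voltages within minutes. Gluconate reduces this but still permeates, so low-chloride solutions alone could give false outward rectification.

First, we will put 100 µM NPPB in the bath before break-in and keep it there. DCPIB at 10–20 µM is our reserve. We will avoid tamoxifen, whose slow block is followed by nonspecific leak.

Second, before fixing the recipe, we will apply the blocker to cells perforated with amphotericin to see whether it changes the cation current. Such cells develop essentially none of the anion current. They cannot supply the main dataset, because BAPTA would not enter and the NADPH oxidase might activate spontaneously.

Third, both solutions will use gluconate as the main anion. We will sum concentration times charge squared over all pipette ions, halve the result, and keep this ionic strength close to 150 mM. No salt will be traded for sugar, because low ionic strength can multiply the unwanted current severalfold.

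Fourth, the bath will contain 100 µM free Zn²⁺, which suppresses proton current but not anion current. Zinc and calcium totals will be increased to offset chelation by gluconate.

Fifth, we will inspect pilot recordings from break-in to minute seven for a growing, outwardly rectifying component with instantaneous onset and no tails. Decay during steps beyond about +90 mV adds suspicion, but flat steps do not clear a cell. Neither does loss of inward current in NMDG.

Finally, since the case for NPPB in gluconate rests on qualitative observation and gluconate's permeability, we will test our own residual by perfusing chloride, with free divalents unchanged and junction potentials corrected. Any outward increase signals incomplete block. Data collection will begin once the residual is negligible beside the cation current.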